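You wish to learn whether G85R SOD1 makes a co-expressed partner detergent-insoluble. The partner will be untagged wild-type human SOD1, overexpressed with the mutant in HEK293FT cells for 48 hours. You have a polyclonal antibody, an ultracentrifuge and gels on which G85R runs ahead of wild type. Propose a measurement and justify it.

Model answer: Telling two such similar proteins apart is no obstacle, because they separate on the gel. The design does attribute one protein's insolubility to another, which is unsafe whenever the partner has been altered in a way that makes it sediment alone. The engineered monomer F50E/G51E is such a partner. It is nearly native when purified and its human fluorescent fusions look soluble, yet untagged it pellets about as much as A4V in this system.

Whether that comes from lost dimerization or from the substitutions themselves, this partner has neither. It also carries no tag, and untagged wild type barely pellets under these conditions.

Standard fractionation is therefore suitable. Lyse in nonionic detergent, centrifuge, wash the pellet and blot both fractions. Divide the wild-type pellet signal by its supernatant signal. A reproducible rise over the routine empty-vector co-transfection would show that G85R makes it less soluble.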